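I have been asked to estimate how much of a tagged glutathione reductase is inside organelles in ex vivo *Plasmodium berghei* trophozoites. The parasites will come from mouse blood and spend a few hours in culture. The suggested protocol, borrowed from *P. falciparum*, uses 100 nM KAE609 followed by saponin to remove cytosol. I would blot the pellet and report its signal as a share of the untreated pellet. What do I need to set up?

Most people would check that aldolase had gone and count the rest as organellar. I can't rely on that. In *P. falciparum*, 100 nM can clear aldolase while leaving part of at least one cytosolic enzyme behind. That enzyme leaves completely at 1 µM, where mitochondrial and apicoplast signals are still strong. I don't know whether *P. berghei* does the same, but it would inflate my estimate, so I need to check.

First I'll enrich for trophozoites and keep them in normal-sodium medium, since *P. falciparum* rings and low-sodium-adapted parasites don't become saponin-sensitive. The usual 30–34 h window won't suit this shorter cycle, so I'll stage by smear. I also need a saponin lot shown to release aldolase only after drug treatment.

Then comes the essential comparison. I'll give 1 × 10^7 infected cells per tube 0, 100 nM or 1 µM KAE609 for 2 h, apply 0.05% saponin and wash twice in PBS. I'll blot the pellets for the tag, aldolase and EXP2, adding organelle markers because this is another species. Aldolase should vanish only with drug, and the other markers should stay. If aldolase lingers, I'll revisit staging and saponin before adding more drug.

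A few dilutions of the untreated pellet will go on the same gel. If aldolase fades out before the tag does, I need better aldolase detection before an empty lane means much.

If the reductase is gone at 1 µM and the controls hold, it behaves as cytosolic, whatever remained at 100 nM. If some survives, even as a weaker band, I have a candidate organellar or membrane pool. I would then look for a plateau across doses before giving a percentage, and image the tag with organelle markers.

I'll request enough blood for all three conditions and make my call from the 1 µM pellet.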